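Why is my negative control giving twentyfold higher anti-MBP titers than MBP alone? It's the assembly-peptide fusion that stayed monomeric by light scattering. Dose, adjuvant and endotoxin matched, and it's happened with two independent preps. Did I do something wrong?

Probably not. With two independent preps and matched dose, adjuvant and endotoxin, this looks like a real effect of the peptide. An assembly-peptide fusion can look monomeric by both DLS and SEC-MALS yet be much more immunogenic than the antigen alone, so sizing can't qualify it as a negative control.

My first suspicion, though hard to prove, is that it assembles after formulation or injection. Adjuvant can concentrate protein enormously and crowded tissue may favor weak assemblies, while SEC, if you used it, dilutes them apart. Try batch DLS or sedimentation at and above the injection concentration, in physiological buffer after a night at 37 degrees, with MBP alongside. A negative result won't exclude assembly on the adjuvant itself or in tissue.

Next, the peptide or its junction may supply a helper T cell epitope. Maltose-binding protein already has its own, but a strong extra one can matter in inbred mice. Restimulate splenocytes from both groups with overlapping peptides spanning the tag and junction, using MBP as a control. A CD4 response confined to the fusion group would support this, so save the spleens if you still have the mice.

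Third, a charged or amphipathic peptide can improve adjuvant binding, retention or cell uptake without assembling. If you used alum, spin down both formulations and run the supernatants on a gel to compare adsorption.

Before any of that, check what coated your ELISA. If it was the fusion, or shared a linker or tag absent from your MBP immunogen, rerun the sera on plain MBP, since you may be counting antibodies to those additions.

For the next cohort, compare MBP, this fusion, a scrambled fusion and a point mutant that disrupts the assembly face while sparing predicted MHC class II epitopes, with five or six mice each. Scrambling preserves composition but can destroy both assembly and epitopes, so you need the mutant to separate them. If that stays ambiguous, try a strain with a different MHC haplotype. If you can spare a few mice, inject comparably dye-labeled fusion and MBP into opposite footpads and image the popliteal nodes for at least 72 hours, since a fusion may arrive later but stay longer. Longer retention could help explain your titers, though it wouldn't prove assembly. Meanwhile, use MBP alone as your baseline and treat this fusion as a candidate worth pursuing.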